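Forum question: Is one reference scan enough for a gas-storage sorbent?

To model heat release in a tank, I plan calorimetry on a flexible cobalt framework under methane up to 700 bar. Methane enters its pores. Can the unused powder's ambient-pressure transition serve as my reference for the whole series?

Best answer: Test that first. Kilobar nitrogen calorimetry leaves ZIF-4(Zn) with a transition about 50 K higher and most of its signal gone, and methane could conceivably alter your sorbent too. Compare wide ambient calorimetry scans and room-temperature diffraction before and after the series. If the peak moves or shrinks, or reflections appear, separate fresh from exposed data and fit only pressurized points. Report ΔS per total mass and per active mass from diffraction, the latter a lower bound if inactive material goes uncounted. Keep your reference only if nothing changes and it lies on the pressurized trend.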